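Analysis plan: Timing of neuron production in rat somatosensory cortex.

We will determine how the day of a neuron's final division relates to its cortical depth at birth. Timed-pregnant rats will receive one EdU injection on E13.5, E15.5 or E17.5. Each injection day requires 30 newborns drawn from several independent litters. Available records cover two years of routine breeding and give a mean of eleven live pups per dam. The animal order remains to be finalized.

Dosing will begin at 25 mg/kg. The customary 50 mg/kg can reduce live births because EdU damages cells over subsequent divisions, and breeding records would then overstate yield. Between 10 and 25 mg/kg, labeling remains clear and litters are largely preserved. Expected pups per dam will equal eleven times the fraction retained, initially assumed to be near one. Since supporting evidence is limited, we will check that fraction in the earliest deliveries, scoring lost litters as zero. A shortfall with strong labeling will prompt a reduction toward 10 mg/kg before further dams are purchased.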